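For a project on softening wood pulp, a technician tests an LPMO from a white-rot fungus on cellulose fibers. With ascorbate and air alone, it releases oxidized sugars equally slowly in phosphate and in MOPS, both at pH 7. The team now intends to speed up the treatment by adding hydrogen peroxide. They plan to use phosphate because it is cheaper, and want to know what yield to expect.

**Do the matching rates settle the choice?**

No. Slow peroxide generation limits those reactions, hiding even tenfold slower copper reduction.

**What could change with added peroxide?**

Re-reduction may become limiting, especially with little ascorbate or poorly accessible fibers. Phosphate also hastens inactivation in some LPMOs, though others barely respond.

**What should the team measure?**

They should record peroxide-driven progress curves in both buffers, comparing initial rates and total turnover separately. If fresh enzyme restarts a stalled reaction, inactivation is indicated. A gap that widens as ascorbate is lowered suggests limiting reduction.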